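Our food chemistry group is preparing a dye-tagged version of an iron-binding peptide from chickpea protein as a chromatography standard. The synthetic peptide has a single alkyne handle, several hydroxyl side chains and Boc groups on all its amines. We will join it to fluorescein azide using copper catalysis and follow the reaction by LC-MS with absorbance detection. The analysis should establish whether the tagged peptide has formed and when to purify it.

The starting conditions will include 2,2′-bipyridine, because affinity for iron warns that this peptide may also bind copper. Masking the amines leaves hydroxyl and amide groups that could tie up a catalytic dose of metal and prevent any coupling.

We will hold the peptide at about 8 mM in DMF under argon with two equivalents of azide. Our estimated loadings are 0.2 equivalents of copper(I) iodide, mixed beforehand with equimolar bipyridine, and 0.4 equivalents of sodium ascorbate. We will sample after two hours at room temperature and heat sluggish reactions to 60°C.

Purification will require a shrinking alkyne peak and a new peptide peak that absorbs like fluorescein. Its singly and doubly charged ions must correspond to the two reactant masses added together.

The case for bipyridine rests on little evidence, and laboratories do not all see the same behavior, so we will also run one vial without it. Should both stall, we will test whether the peptide inhibits coupling of a simple alkyne, which would implicate catalyst trapping.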